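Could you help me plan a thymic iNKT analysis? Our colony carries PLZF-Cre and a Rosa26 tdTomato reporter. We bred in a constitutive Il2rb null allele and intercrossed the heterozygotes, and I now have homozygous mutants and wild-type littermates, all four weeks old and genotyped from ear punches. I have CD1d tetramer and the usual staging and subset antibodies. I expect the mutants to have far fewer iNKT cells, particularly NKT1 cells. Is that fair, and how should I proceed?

The usual approach is to predict the known knockout phenotype, which can mislead when PLZF-Cre has to excise a floxed gene. Excision is then late and incomplete, and leftover protein may carry cells through development. Your mutants, however, inherited two null alleles and have never made functional CD122. Cre only switches on the reporter. Your prediction stands, and you can run an ordinary littermate comparison.

1. Collect thymi within the next two weeks. These mutants develop autoimmunity, and working at four to six weeks limits its influence. Match for sex and note any enlarged spleens or lymph nodes.

2. Prepare single-cell suspensions and count live cells from each thymus, processing both genotypes together.

3. Stain for CD4, CD8 and TCRβ to confirm that conventional development is intact. A shrunken thymus with few double-positive cells would make an iNKT deficit hard to interpret.

4. Gate live, single, tetramer-positive, TCRβ-positive cells, using unloaded tetramer as the negative control. Avoid PE conjugates, which overlap heavily with tdTomato, and collect plenty of events from the mutants.

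5. Assign stages with CD24, CD44 and NK1.1, provided your strain expresses NK1.1. In a fixed aliquot, identify subsets with PLZF, T-bet and RORγt.

6. Multiply each population's fraction of live cells by the thymus count, and compare genotypes with each mouse as one replicate.

Expect a severe overall reduction, greatest among stage 3 and NKT1 cells. NKT2 and NKT17 cells should also fall in number, although their percentages will probably rise as NKT1 cells disappear, so report both measures.

That result would show that the animal needs Il2rb to build a normal iNKT pool. Because every tissue lacks the gene, claiming a requirement within iNKT cells themselves would take further evidence, such as mixed bone marrow chimeras.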